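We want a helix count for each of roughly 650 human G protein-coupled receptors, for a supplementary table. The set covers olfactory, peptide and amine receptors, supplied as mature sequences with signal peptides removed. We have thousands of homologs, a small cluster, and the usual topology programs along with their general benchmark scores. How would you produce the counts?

Best answer: Most people would warn about signal peptides being counted as helices, but yours are already gone.

I'd pay more attention to the gap between what those programs were graded on and what you will feed them. A figure obtained on one class builds in that class's quirks, and encourages you to expect the same behaviour everywhere. Microbiologists meet this with swabs, which nearly match contact plates on steel but recover far fewer bacteria from copper, probably because injured cells don't survive the handling.

Your steel is a benchmark purged of similar sequences. In a family, one blind spot can affect hundreds of entries, so choosing by score could fill your table with false exceptions.

General accuracy is a poor guide within a family, and neither abundant homologs nor a well-known fold protects you. Tools rated around 80% can find seven helices in only half of these receptors. Reports are mixed, though, and HMMTOP and TMHMM can trade places for no known reason. Score several algorithms yourself on well-characterized members of each subfamily.

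For a descriptive table, use curated annotations, noting which are predictions. Otherwise, build a consensus, weighting predictors by accuracy between 0 and 1 and experimental topology by about 20. Transfer that topology only from homologs with over 40% identity, aligned across more than 80% of your sequence and covering every helix. Review split votes and any count other than seven.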